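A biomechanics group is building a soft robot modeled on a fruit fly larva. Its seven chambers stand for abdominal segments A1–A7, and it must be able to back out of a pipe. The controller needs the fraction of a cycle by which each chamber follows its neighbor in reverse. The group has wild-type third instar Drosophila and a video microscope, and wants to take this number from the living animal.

Start with the signal. A repeating wave makes the length of segment n vary roughly as cos[2πf(t − nd)], where f is frequency and d is the delay per segment. Neighbors therefore differ by 360fd degrees.

Estimating frequency and phase requires consecutive cycles. Spontaneous reversals are rare and usually end within two waves, so longer filming mostly adds fragments. A poke is over immediately. The stimulus needs to persist and travel with the animal, yet glue may fail on wet cuticle.

Hence, knot a single dental floss filament around the thorax, indenting it without cutting, and leave it in place. This produces runs of 3–10 backward waves and leaves the abdomen free. Tension is not standardized, so try it on spare larvae.

Film the denticle bands through 0.8% agarose and select straight runs of at least three waves. Take f from A7, and compute each segment's multitaper coherence with A7 at f. If coherence is significant, regress unwrapped phase in degrees on n. The slope's magnitude divided by 360 gives fd, the controller's fraction, which should be near 0.1 for constriction-induced crawling.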